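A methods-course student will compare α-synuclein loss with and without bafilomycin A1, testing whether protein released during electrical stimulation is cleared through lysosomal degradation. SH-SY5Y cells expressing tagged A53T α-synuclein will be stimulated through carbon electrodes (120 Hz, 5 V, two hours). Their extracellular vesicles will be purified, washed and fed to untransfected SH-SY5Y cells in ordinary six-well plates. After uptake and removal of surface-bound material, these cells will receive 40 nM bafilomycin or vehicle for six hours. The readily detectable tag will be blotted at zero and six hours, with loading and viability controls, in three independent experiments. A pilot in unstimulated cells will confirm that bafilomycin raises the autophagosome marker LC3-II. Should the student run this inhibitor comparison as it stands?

If the recipient cells clear this protein in lysosomes, the tag should fall over six hours with vehicle and fall less with bafilomycin. What matters is whether you could get that difference without lysosomal degradation.

Two hours at 5 V could alter the medium through electrode reactions, which might damage cells or inactivate a drug. However, only the donors meet the electrodes, and their vesicles are purified and washed before transfer. Bafilomycin acts on unstimulated cells in ordinary plates, so your LC3-II pilot tests it in the relevant setting.

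Bafilomycin could also change vesicle uptake, but it is added after uptake and removal of surface material, so both arms start with the same load. The recipients are untransfected, which rules out new synthesis of tagged protein. Unequal growth could dilute the tag differently, but SH-SY5Y cells take a day or more to double, leaving room for only a modest effect in six hours. Your viability and loading controls cover toxicity and unequal sampling.

The cells might instead lose protein by releasing it again. Blocking acidification tends to promote the release of endosomal contents, though, so I would expect this to shrink the protection you see and make a positive result conservative. Finally, the blot measures the amount of tagged protein, so a change in lysosomal pH cannot brighten the signal as it might with fluorescence.

None of these offers a likely route to a false positive. Slower loss with bafilomycin would support a lysosomal contribution to clearance of the vesicle-delivered protein in recipient cells. Little loss in either arm would simply leave the question open over this interval.

Yes, the student should run the comparison as it stands.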